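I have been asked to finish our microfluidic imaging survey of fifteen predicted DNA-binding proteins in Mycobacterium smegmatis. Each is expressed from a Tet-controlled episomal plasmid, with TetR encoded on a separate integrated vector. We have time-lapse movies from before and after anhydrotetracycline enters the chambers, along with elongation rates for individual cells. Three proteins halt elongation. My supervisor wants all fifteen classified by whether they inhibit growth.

Above all, I need to transform every plasmid into a strain without TetR and count colonies. The microscope measures growth precisely, but only at the expression that induction delivers. If some repression persists, an inhibitory protein can stay below its threshold and produce a perfectly normal movie. Flowing in more inducer or lowering TetR would not exclude that.

I'll use equal DNA amounts and one batch of cells, with empty vector, a known inhibitor and a no-DNA control. The same preparations will go into uninduced TetR cells to verify their quality. Within each host, I'll divide colonies per microgram by the empty-vector value.

Inhibitors should fall around a thousandfold or more without TetR, whereas others may fall tenfold. My provisional cutoff is 0.01. Its basis is narrow, so I'll check it against independent repeats.

A reproducible defect in either imaging or transformation makes a gene inhibitory. A negative needs normal movies, normal transformation and growth without TetR, and an intact promoter and insert in those transformants. Even then, it applies only to the expression achieved.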